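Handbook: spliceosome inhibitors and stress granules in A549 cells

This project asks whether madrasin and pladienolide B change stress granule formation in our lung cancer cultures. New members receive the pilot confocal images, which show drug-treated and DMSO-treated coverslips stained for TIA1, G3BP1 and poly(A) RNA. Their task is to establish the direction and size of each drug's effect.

1. Run each drug and DMSO with and without arsenite (0.25 mM, last 30 min). Splicing inhibition suppresses granules, which the unstressed pilot cannot show.
2. Vary dose and duration, starting pladienolide B at 0.5 μM for 6 and 24 h. Evidence beyond one cell line is limited.
3. Record percent positive cells and granule area, nested by experiment, because shrinkage precedes loss.
4. Profile eIF3b, eIF4B and RPS6 across drug-induced puncta and arsenite granules. Madrasin puncta carry the pilot markers but lack these three.
5. Test cycloheximide (100 μg/ml, 30 min), ISRIB pretreatment (5 μM, 3 h) and phospho/total eIF2α. Canonical granules respond to both drugs, whereas madrasin puncta persist. Since noncanonical granules exist, consider all results together, and label unconfirmed puncta "stress-like".
6. Repeat with isoginkgetin, SF3B1 knockdown and thapsigargin stress to exclude reagent-specific effects.
7. Before blaming mRNA depletion, check cytoplasmic FISH signal, intact eIF2α signaling, recovery after washout and ethynyluridine incorporation. Any mRNA rescue needs an arsenite-free control, because transfected mRNA itself induces granules.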